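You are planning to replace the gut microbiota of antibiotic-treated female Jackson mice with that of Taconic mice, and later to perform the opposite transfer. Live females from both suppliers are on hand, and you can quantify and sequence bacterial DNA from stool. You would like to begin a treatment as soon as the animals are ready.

**Which route prepares the Jackson mice soonest?** Co-house each with one untreated Taconic female. Expect donor-like stool in a day or so, compared with about a week for faecal or caecal gavage.

**Does restored bacterial load mean they are ready?** No, because numbers return even when nothing is transferred. Sequence their stool to confirm donor variants gained and native variants largely lost.

**Will the opposite transfer work too?** It may not, since gavage can fail one way despite antibiotics, and co-housing is an unproven fix. Pilot both directions, tracking those variants for four weeks.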